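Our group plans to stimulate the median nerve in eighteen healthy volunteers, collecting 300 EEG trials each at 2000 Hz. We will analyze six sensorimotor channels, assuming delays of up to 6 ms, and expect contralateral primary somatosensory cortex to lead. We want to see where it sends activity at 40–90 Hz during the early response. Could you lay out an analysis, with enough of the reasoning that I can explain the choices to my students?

The faster a signal is sampled, the more lags a model needs to cover the same delay, and the more alike neighboring samples become. At 1000–2000 Hz, a General Linear Kalman Filter fitted jointly to all trials with typical constants fails to set the known driver apart in whisker-evoked rat EEG, even when its fit looks excellent. That isn't established for people, but I would guard against it as follows.

1. Keep 2000 Hz and use twelve lags to cover 6 ms.
2. Set both adaptation constants to 0.02.
3. Run the filter on each trial alone. This is the choice that matters most.
4. Compute squared partial directed coherence for every trial, then average within each volunteer over trials and 40–90 Hz.
5. Sum each channel's outgoing values, and compare peak latency with median nerve physiology. Single-trial fits adapt more slowly, which makes their timing less accurate.
6. Repeat with a joint fit. For each strategy, bootstrap the expected driver's lead over the runner-up across volunteers, and count a 95% interval above zero as a pass.

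Your students will ask why joint fitting fails. The likeliest answer is overfitting. In simulations, extra lags quickly add false connections to joint fits, but this has not been shown to cause the EEG failure. It may instead be that nearly redundant lags and trials destabilize the joint update. Step 6 cannot decide between these accounts, as it only shows whether the driver is obscured. Separate fitting works under either, so the open question leaves the plan unchanged.

If precise timing becomes essential, try antialiased downsampling to 500 Hz and a joint fit with three lags and constants of 0.02–0.05, checked in the same way.

Should both strategies fail, return to preprocessing, order and constants. If the joint fit passes with a believable latency, keep it, allowing that some links may be false. Otherwise, report the single-trial averages when they pass.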